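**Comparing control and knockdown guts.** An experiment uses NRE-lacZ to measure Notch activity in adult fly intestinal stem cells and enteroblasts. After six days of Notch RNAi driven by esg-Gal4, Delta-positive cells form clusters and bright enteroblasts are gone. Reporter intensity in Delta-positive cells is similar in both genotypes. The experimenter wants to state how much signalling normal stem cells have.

**Explanation.** NRE-lacZ, or Su(H)GBE-lacZ, is already at background in normal stem cells, so knockdown cannot lower it. These cells do have weak Notch activity, but seeing it takes a different reporter.

**Action.** Rebuild both genotypes with equal doses of E(spl)mβ-lacZ, and add a reporter-free group. Restrict RNAi to adults using temperature-sensitive Gal80, moving all groups from 18°C to 29°C for the same six days.

Distinguish progenitors by Delta, since both types will now contain β-galactosidase. Image for the dimmer population, adding a cross-calibrated lower exposure if enteroblasts saturate. From each eroded three-dimensional mask's mean, subtract the median of corresponding reporter-free cells, then compare unthresholded distributions.

**Expected pattern.** Control enteroblasts should be bright, control stem cells generally faint, and depleted stem cells near background. That last drop shows Notch dependence, provided control stem cells away from bright neighbours also carry signal. Describe their activity as low but detectable. The evidence does not support expressing it as a percentage of enteroblast activity.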